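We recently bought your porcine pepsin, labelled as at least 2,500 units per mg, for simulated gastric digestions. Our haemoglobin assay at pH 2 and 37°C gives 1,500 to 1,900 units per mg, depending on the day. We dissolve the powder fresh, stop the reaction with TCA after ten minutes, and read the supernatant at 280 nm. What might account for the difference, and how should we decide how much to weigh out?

Weigh out according to your measured activity, once the assay is repeatable. The gap most likely reflects assay conditions, as haemoglobin source and preparation affect the result and your daily spread is already over 20%. Compare your calculation with the unit definition on the lot certificate, including reaction volumes and whether activity is per mg of solid or protein.

Check linearity first, because too much enzyme gives a low result. Run 5 to 30 µg/mL working solutions, each with a blank receiving TCA before enzyme, and use only the linear range. Prewarm the haemoglobin, confirm pH 2.0 after it dissolves, and make sure the supernatants are clear.

Pepsin is also irreversibly inactivated around pH 7 and above. Prepare the stock on ice at pH 6.5 or slightly below, and dilute into 10 mM HCl just before use. Let the bottle reach room temperature before opening, since absorbed moisture lowers activity per mg.

Average three independent assays. At 1,700 U/mg, the INFOGEST target of 2,000 U/mL requires 1.18 mg per mL of final gastric mixture, or about 24 mg for 20 mL. If activity remains low under the certificate's conditions, send us the lot number, storage details and raw absorbances so we can investigate the batch.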